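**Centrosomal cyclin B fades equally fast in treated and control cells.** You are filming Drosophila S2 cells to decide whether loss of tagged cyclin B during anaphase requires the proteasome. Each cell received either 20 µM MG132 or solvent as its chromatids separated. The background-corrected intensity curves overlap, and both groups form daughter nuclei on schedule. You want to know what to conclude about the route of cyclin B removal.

Repeat the experiment with MG132 added about 30–60 minutes before anaphase, and draw no conclusion about the route yet. S2 cells respond so slowly that yours probably lost their cyclin B before the proteasome was inhibited. Addition at onset is suitable for human U2OS and RPE1 cells, but the timing must fit the cell type.

You cannot anticipate separation by that much, so select cells retrospectively. Mark numerous metaphases in drug-free medium, collect a baseline, then add 20 µM MG132 and note the time. With the drug left in, cycle through the positions roughly every five minutes for at least two hours. Quantify cells that began anaphase 30–60 minutes after addition, alongside solvent controls chosen by the same rule. Early normal exits and some metaphase arrests are expected.

In successfully held cells, chromatids should stay condensed and cyclin B should remain visible at centrosomes, supporting proteasome-dependent removal. Evidence for the exact interval is sparse, so graph every cell's outcome against its delay from dosing to onset before blaming the drug stock or proposing another pathway.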